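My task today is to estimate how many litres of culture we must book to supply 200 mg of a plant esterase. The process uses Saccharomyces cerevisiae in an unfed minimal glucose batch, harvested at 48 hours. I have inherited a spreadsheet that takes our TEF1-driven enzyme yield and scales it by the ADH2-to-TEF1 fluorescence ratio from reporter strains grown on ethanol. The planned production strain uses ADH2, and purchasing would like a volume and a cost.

I should hold the booking, make SSA1 the leading candidate, and calculate the volume from a titre measured in our own process. The spreadsheet assumes that strength on ethanol carries over to cells that have exhausted glucose. In minimal batches, ADH2 expression can be about thirty times lower than on ethanol alone, so I could book far too little. That factor is too rough to serve as a correction for enzyme yield.

SSA1 rises across the diauxic shift and tops out at about two days, while HXT7 does so at about one. SSA1 has only slight support, all from fluorescence, so the estimate needs the following work.

1. I will integrate SSA1, HXT7 and ADH2 GFP reporters at a common locus with a common terminator, adding TEF1 and GFP-free control strains.

2. I will culture them in the real medium with 100 mM MES against acidification. Samples will cover early growth, roughly four-hour intervals around the shift, and the remaining time to harvest. I will locate the shift by assaying glucose and ethanol.

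3. I will immediately read 5,000 to 10,000 cells per sample by flow cytometry. Mean fluorescence and the two mean scatter signals give N = FL / sqrt(FSC × SSC). I will report 100 × (N / Nref − 1), taking Nref from the parallel GFP-free culture.

4. I will shortlist two promoters that are quiet early and strong during production. Since stress activates SSA1, its early leakiness needs checking in the esterase strain. A late GFP peak reflects accumulated protein and cannot by itself justify a longer run.

5. I will express the esterase from both and measure growth and titre, because a strain can grow well simply by producing nothing.

The volume in litres is then 200 divided by the product of the measured titre in mg/L and the fraction recovered in purification. Purchasing can cost that volume with a margin for batch variation.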